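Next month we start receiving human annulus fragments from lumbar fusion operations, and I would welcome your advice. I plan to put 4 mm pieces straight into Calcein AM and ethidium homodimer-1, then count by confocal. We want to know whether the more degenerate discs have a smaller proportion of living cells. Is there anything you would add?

Your cells will still be embedded in annulus tissue. In bovine outer annulus, direct staining misses most live cells, so healthy samples read nearly dead. Human discs are an open question, so low counts need a live control.

Stain your freshest, healthiest fragments with and without Collagenase P pretreatment (1 mg/mL, one hour, 37°C). If both read high, stain directly. If both read low, check survival with MTT/DAPI. The bovine pattern would be high readings only after digestion. Given that, and a digested killed control near zero, digest every patient's samples.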